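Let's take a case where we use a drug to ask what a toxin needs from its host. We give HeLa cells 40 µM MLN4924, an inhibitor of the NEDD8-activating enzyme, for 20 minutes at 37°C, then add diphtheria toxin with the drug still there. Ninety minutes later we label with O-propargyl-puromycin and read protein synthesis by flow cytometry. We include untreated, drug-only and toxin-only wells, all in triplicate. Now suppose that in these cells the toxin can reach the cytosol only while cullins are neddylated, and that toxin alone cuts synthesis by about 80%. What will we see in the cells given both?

The timing is what I want to check first. MLN4924 stops new neddylation but does not remove NEDD8 already on cullins, so a short pretreatment relies on rapid drug entry, an active NEDD8-activating enzyme to form the inhibitory adduct, and brisk deconjugation by the COP9 signalosome. The drug was developed in proliferating human cancer cells with those properties, and HeLa cells share them. Cullins typically lose most of their NEDD8 within minutes to tens of minutes, and 40 µM is far above the submicromolar concentrations that usually work.

For the protection to fail, a substantial neddylated pool would have to outlast both the 20 minutes and the further time the toxin needs to bind, enter endosomes and translocate. That seems unlikely with the drug continuously present. Because the toxin is catalytic, a little early entry could cost some synthesis, but I would not expect it to reproduce the full inhibition within 90 minutes. A cullin blot at the time of toxin addition would confirm the loss of the neddylated band.

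I also wonder whether this much drug lowers translation by itself. It would have to suppress most synthesis in under two hours to conceal a rescue from an 80% drop, and a modest effect is much more likely. The drug-only wells measure that directly. The label needs actively translating ribosomes, and the toxin-only result already shows that it reports intoxication in these cells.

So I expect cells given both to keep synthesizing protein at or near the drug-only level. With untreated cells set at 100%, toxin alone will read about 20%, and the combination should be close to 100%, or somewhat lower if the drug alone lowers it. Their fluorescence histogram should largely overlap the drug-only one, because toxin kept out of the cytosol cannot modify elongation factor 2.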